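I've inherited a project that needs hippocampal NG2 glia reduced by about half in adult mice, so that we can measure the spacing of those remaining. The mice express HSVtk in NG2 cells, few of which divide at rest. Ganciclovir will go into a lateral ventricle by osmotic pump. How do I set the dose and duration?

I'm trying to stop halfway through a process that may accelerate. If killing is confined to dividing cells, and vacancies make more cells divide, continued exposure can run on toward total loss.

Mouse NG2 glia also replace their neighbors, so a schedule based on resting turnover might leave me nothing to measure. In NG2-HSVtk rats, 240 μg daily into the ventricle can remove about 85% from the hippocampus in a day and over 99% in two, probably through this feedback. Labs disagree, and for my mice it's only a suspicion.

I'll pilot several low doses, sampling at 12, 24 and 48 hours and at a week, and count NG2/Olig2 double-positive cells against vehicle. Dilution alone may just postpone things, since rats on a twentieth of that dose can be almost fully depleted within a week. I'll fix the experimental mice at whichever time repeatably leaves half.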